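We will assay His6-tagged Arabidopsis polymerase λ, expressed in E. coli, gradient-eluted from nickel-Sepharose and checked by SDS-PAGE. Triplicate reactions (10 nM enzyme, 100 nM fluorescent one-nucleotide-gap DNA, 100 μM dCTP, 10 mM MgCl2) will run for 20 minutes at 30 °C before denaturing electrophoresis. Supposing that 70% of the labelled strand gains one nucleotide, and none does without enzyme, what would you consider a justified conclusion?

You would be justified in concluding that the preparation fills a one-nucleotide gap with dCTP, and that the activity is very probably that of polymerase λ.

The product has the expected length and requires enzyme. Converting 70% of 100 nM substrate gives 70 nM product, or about seven turnovers per enzyme molecule in 20 minutes, which is comfortably within reach of a family X polymerase.

Carryover of an E. coli polymerase is the alternative to consider, but the amounts argue against it. Host polymerases are scarce and untagged, and gradient elution should leave only traces. Even at an illustrative one part per thousand, a contaminant would be present at 10 pM and would have to process about six separate DNA molecules per second throughout. That is demanding for single-nucleotide addition, where DNA release usually limits turnover. Provided the gel shows a clean band of the expected size, polymerase λ is much the simpler explanation.

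Report this as 70% gap filling under the stated conditions, since a rate constant would require an early time course.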